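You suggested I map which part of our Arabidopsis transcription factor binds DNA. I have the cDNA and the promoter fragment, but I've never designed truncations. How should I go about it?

Let the predicted domains choose the boundaries. Run the sequence through InterPro, look at its AlphaFold model, and align it with a few homologues from other plants. Most Arabidopsis transcription factors belong to a family with a recognisable DNA-binding domain, so you will probably have an obvious candidate.

I'd start with five constructs: full-length, the candidate domain alone, the domain plus everything before it, the domain plus everything after it, and full-length with the domain deleted. Together these test whether it is sufficient and necessary. Cut in poorly conserved loops or disordered stretches, leaving 10 to 20 residues on either side of the domain. Keep any adjacent dimerisation region, since families such as bZIP and bHLH need it to bind. If no domain stands out, start with three overlapping fragments that keep predicted folds intact.

Amplify each piece from the cDNA and clone it into an N-terminal His-MBP vector, which helps solubility, with a TEV site for removing the tag. Check the frame, add a stop codon and sequence each insert. Express in an E. coli strain such as Rosetta with about 0.2 mM IPTG overnight at 18 °C, adding 50 µM zinc sulphate for zinc-binding families such as WRKY or Dof. If a construct is insoluble, move its boundary or try wheat germ translation.

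Test binding by gel shift, using 1 to 5 nM labelled DNA and roughly 10 nM to 2 µM protein. Start with a 30 bp probe around the likely motif. If the site is unknown, split the promoter into overlapping pieces of about 200 bp. Get full-length binding first, and include MBP alone plus unlabelled specific and mutant or unrelated competitors.

Before calling the domain necessary, compare full-length and the deletion with the tag removed, or moved to the C-terminus if the cleaved proteins precipitate. Even an identical tag can affect them differently, for example by covering a second DNA-binding surface that only matters once the main one is gone. Include a 60 bp probe too, since short DNA can miss contacts. If binding only weakens, say that the domain contributes.

A fragment that fails to bind may simply be misfolded, so confirm your assignment by mutating a conserved DNA-contacting residue in the full-length protein. Order those primers with the rest to save a round of cloning.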